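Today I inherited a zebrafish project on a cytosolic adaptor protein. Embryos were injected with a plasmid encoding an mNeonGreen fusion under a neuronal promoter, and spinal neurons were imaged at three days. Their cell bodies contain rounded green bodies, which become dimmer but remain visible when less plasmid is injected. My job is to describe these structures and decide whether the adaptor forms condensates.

My first question is whether the adaptor makes these bodies at all. In worm neuronal cell bodies, mNeonGreen can form foci alone despite being monomeric in vitro, and faint ones persist at single copy. Injecting less plasmid or moving the tag therefore cannot clear it. That evidence is slim and does not cover fish, so I must check here.

I will express unfused mNeonGreen with the same promoter, image the same neurons at three days, and compare focus size and frequency in unsaturated cells with similar expression. I will also rebuild the fusion with monomeric EYFP, confirming A206K, and compare at matched, preferably near-native levels. That tag needs its own unfused control in fish. I will avoid mCherry because it also aggregates.

Photobleaching can add mobility information. After correcting for background and imaging losses, recovery is (final − postbleach)/(prebleach − postbleach). Poor recovery would fit either aggregates or genuine stable structures.

I will pursue condensates if the bodies survive the swap, are missing from the matching control, and agree with antibody staining. Meanwhile, they are possible tag aggregates.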